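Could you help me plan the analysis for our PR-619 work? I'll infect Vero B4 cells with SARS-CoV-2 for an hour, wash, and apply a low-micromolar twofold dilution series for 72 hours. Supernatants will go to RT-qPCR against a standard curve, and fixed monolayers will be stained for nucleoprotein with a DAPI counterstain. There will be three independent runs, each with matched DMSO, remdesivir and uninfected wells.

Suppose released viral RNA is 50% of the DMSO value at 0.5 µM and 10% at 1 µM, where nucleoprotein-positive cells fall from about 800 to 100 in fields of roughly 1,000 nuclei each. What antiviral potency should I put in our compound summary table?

I'll follow the viral RNA from the inoculum to the final percentage. Most input virus leaves with the wash, and whatever remains should be tiny beside 72 hours of production in the DMSO wells. Residual input would also raise the floor and understate inhibition, so it cannot create this drop.

New RNA needs living cells to make it. PR-619 is a broad, reactive deubiquitinase inhibitor that can kill cells at micromolar concentrations, so I have to ask whether the RNA fell because its source disappeared. That would take substantial cell loss, yet the fields hold roughly 1,000 nuclei in both conditions, while the infected fraction falls from about 80% to 10%. Nuclear counts cannot exclude subtler stress, but loss of the monolayer does not explain the result.

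Next, the RNA either stays in the cell or enters the medium. If the compound merely trapped it inside, or carried through extraction and inhibited the PCR, I would expect nucleoprotein staining to stay high. Instead, positive cells fall about eightfold alongside a tenfold fall in released RNA. Two readouts with different routes to the final number agree, so there really is less infection. The qPCR counts noninfectious genomes too, which simply means I should name the endpoint as RNA.

I would enter an EC50 of about 0.5 µM, with an EC90 of about 1 µM, for reduction of released SARS-CoV-2 RNA in Vero B4 cells treated after infection for 72 hours. For the final values, I would normalise copy numbers to each run's DMSO wells and fit the full series with a free slope, since these points imply a steep Hill coefficient of roughly 3. I would add that nucleoprotein staining confirms inhibition, with no evident cell loss at 1 µM. This is a cellular potency, and it does not identify whether the target is viral or host.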